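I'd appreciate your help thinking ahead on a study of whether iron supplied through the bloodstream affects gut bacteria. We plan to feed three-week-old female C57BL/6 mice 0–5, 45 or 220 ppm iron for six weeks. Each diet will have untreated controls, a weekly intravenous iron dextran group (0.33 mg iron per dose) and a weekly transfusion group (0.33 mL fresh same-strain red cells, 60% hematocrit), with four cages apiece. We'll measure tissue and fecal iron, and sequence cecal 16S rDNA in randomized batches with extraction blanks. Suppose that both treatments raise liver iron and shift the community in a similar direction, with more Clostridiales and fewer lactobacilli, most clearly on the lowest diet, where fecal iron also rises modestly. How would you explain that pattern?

Following the iron helps here. Macrophages take up iron dextran directly and recover red-cell iron as those cells are cleared. Your transfusion supplies roughly 0.2 mg, so the doses are comparable. Both sources then feed transferrin, marrow and liver stores. Most stays in the body, but some reaches the gut in shed epithelium, bile and minor blood loss.

One risk is assuming that the extra fecal iron is the iron you injected. Repletion raises hepcidin and reduces absorption, leaving more dietary iron behind. At roughly 3 g of food daily, your lowest diet supplies at most about 15 µg, against 30 to 50 µg daily from treatment. Sparing a few micrograms from food or losing a tenth of the dose could each produce a modest rise, so both probably contribute. Either would matter less against the roughly 135 or 660 µg eaten daily on the other diets.

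The other risk is attributing everything to bacterial iron supply. Young mice on the lowest diet will probably become anemic, and both treatments should relieve that, potentially changing food intake, mucosal oxygenation and immunity. This could contribute appreciably, although the fecal rise and the direction of the shift fit a luminal effect. Lactobacilli need very little iron and compete well when it is scarce, whereas many Clostridiales depend on iron-sulfur enzymes.

I would read the pattern as a real effect of bloodstream iron on the gut community, since two quite different preparations agree. Most likely, repletion increases luminal iron through greater endogenous loss and reduced absorption, eroding the lactobacilli's relative advantage where iron was most limiting. Hemoglobin and food intake would help you assess the host contribution. You would need isotopically labelled iron to claim that the injected iron itself reaches the bacteria, and absolute counts to say that lactobacilli fall in number as well as proportion.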